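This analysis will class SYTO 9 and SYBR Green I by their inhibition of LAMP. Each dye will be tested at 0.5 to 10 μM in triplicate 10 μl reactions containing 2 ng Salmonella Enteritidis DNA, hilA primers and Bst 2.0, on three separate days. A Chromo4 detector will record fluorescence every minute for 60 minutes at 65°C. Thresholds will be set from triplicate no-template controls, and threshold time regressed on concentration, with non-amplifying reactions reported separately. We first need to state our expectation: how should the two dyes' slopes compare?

The slope reflects how much each added micromole of dye per litre delays amplification. Two nanograms of Salmonella DNA is roughly 400,000 genomes, so uninhibited reactions should cross threshold in perhaps 15–25 minutes, leaving ample room to see delays. That template supplies only about 0.3 μM base pairs, against 0.5–10 μM dye. Primers take up some dye, but early duplexes still meet an excess, so binding strength matters. SYBR Green I binds tightly and stabilises duplexes, hindering the strand invasion and displacement that LAMP requires. SYTO 9 interferes much less at comparable concentrations.

One concern is that more dye changes brightness and background, shifting threshold time without changing synthesis. However, product eventually reaches hundreds of micromolar base pairs and, with doubling times of roughly a minute or less, even a fourfold change in detectability shifts the crossing by only about two minutes. That could tilt a nearly flat slope, but would not hide delays of tens of minutes.

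The other concern is that time runs out. SYBR Green I reactions will probably fail within 60 minutes at the upper concentrations, so its regression will cover only the surviving range and may understate inhibition. Reporting failures separately preserves that evidence, and delays at the lower concentrations should still show the difference.

SYBR Green I should therefore have the clearly steeper positive slope, roughly several minutes or more per μM, with failures likely by about 5–10 μM. SYTO 9 should have a shallow slope, roughly a minute per μM or less, and amplify across most or all of the range.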